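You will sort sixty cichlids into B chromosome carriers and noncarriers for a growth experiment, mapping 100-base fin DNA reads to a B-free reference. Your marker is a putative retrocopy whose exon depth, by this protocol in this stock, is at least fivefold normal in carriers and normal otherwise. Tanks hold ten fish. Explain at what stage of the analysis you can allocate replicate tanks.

Model answer: The assay recognises targets by resemblance, so altered versions may register as absent, much as Listeria isolates lacking one marker gene escape a screen for their own lineage. Here, divergent introns could fail to align and make a complete duplicate look retrotransposed. Establishing its structure would take long reads, aligned both genomically and with a splice-aware tool, since the former can miss retrocopies.

To affect allocation, however, that error would have to change a carrier call. The calls use only exon depth, which separates the groups whether or not unseen introns lie between the exons. Allocate tanks as soon as the normalised exon depths are available.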